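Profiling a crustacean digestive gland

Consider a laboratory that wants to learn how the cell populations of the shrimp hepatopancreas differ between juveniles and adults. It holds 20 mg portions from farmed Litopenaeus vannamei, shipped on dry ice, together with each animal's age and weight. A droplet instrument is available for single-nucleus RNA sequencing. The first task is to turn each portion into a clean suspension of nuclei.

In this organ, freezing followed by thawing in buffer does the work of lysis. The Tween-20 in conventional recipes therefore meets exposed nuclei and may destroy them. Use ice-cold salt-Tris without detergent, and let the tissue thaw in it. Mince for one minute, pipette for 30 seconds each with a P1000 and a P200, and filter immediately through 40 µm and then 20 µm strainers before washing. These timings have not been optimized, so confirm on spare tissue that stained nuclei are free and smoothly outlined.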